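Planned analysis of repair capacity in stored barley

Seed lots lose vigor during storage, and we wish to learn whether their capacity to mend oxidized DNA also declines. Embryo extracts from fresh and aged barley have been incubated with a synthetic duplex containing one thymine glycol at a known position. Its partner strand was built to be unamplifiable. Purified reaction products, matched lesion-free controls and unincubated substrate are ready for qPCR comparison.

Low activity in aged seed could be lost in polymerase read-through if primers merely flanked the damage. We will therefore use a primer that extends across the thymine glycol by exactly one nucleotide, so that its next-to-last base, an A, faces the lesion. With non-proofreading Taq, this should suppress unrepaired template by around five or six cycles. No high-fidelity blend may be substituted, as proofreading removes all but about a cycle of that difference.

The optimum may vary with sequence. Before analyzing extracts, we will evaluate primers finishing at −1, 0, +1 and +2 relative to the lesion on pure substrates, selecting the widest gap with efficient amplification of intact DNA. Cycling will comprise ten touchdown cycles from 64 to 60 °C and thirty at 60 °C.

Test Ct values will be normalized first to an undamaged region of the same molecule and then to the matched control, yielding ΔΔCt. Assuming doubling each cycle, f = 2^(−ΔΔCt). Lots will be compared on (f − b)/(1 − b), where unincubated damaged substrate supplies b. Defined mixtures will establish the smallest repair level we report.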